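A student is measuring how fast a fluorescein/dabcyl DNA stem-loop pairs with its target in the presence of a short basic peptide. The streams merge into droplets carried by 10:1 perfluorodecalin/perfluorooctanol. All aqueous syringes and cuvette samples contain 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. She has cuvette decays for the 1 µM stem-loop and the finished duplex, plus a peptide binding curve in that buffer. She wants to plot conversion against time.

**1. Does she need a different buffer for the chip?**

No. A cuvette recipe becomes a risk in this carrier when it is low in salt, because the hairpin decay can then be distorted in droplets despite showing no salt dependence in bulk. The remedy is to begin at 150 mM NaCl. Every one of her aqueous streams already contains that much, so mixing cannot dilute it. Her binding curve also applies to these conditions. She can proceed with her recipe unchanged.

**2. Which routine controls come before the kinetics?**

She should dilute peptide and DNA separately before combining them, to avoid aggregation. She then compares droplet and cuvette decays for stem-loop and duplex, each with and without peptide. As rough guides, amplitude fractions should agree within about 0.03, stem-loop lifetimes within 10–20%, and the duplex lifetime within a few percent. A shared fit should give a reduced chi-squared near one. Finally, an equilibrated sample should give the same decay at several places along the channel. These checks belong to any new droplet assay.

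**3. How does she obtain the time course?**

She measures droplet speed and divides each distance from the mixing point by it to get reaction time. At each position she fits F = (1−α)F_start + αF_product, convolved with the instrument response. Both references stay fixed, with the amplitudes of each summing to one. Plotting the product fraction α against time gives her curve, provided the starting conformers interconvert much faster than they react.

If systematic residuals appear and then fade, she fits F = (1−α−β)F_start + β exp(−t/τ) + αF_product. Here β is the intermediate fraction, t is time after excitation, and τ is shared across all curves. She should cross-check with longer stopped-flow traces, since a bright intermediate can pass for product.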